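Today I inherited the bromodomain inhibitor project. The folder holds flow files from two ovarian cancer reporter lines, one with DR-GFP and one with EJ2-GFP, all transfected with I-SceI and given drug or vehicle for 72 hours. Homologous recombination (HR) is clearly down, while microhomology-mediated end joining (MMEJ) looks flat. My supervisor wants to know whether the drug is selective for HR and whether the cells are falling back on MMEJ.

Before thinking about pathway competition, I need to know where the green cells came from. A drug can raise reporter fluorescence without any nuclease. If it halved repair and supplied the missing half as background, I would see exactly this flat result, however many replicates I ran or normalized for transfection. The precedent is limited to a BET inhibitor in EJ2-GFP cells, and the mechanism is unknown, so I must measure it.

1. Most importantly, I'll run vehicle and drug with and without I-SceI in both lines, matching dose and duration.

2. I'll read the no-nuclease wells first. Unchanged background lets me keep the original comparison. An appreciable rise relative to the induced signal makes it confounded. Subtracting each treatment's background gives only an estimate, because the signals may not be additive.

3. If background rises, I'll linearize non-replicating reporter plasmids in vitro, using separate colors for HR, MMEJ, non-homologous end joining (NHEJ) and an uncut transfection marker. For MMEJ, I'll use 6-base microhomologies recessed 10 bases from the break, to favor dependence on polymerase theta.

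4. I'll pretreat parental cells for about two hours, transfect, and run flow at 24 hours, confirming that the cell cycle hasn't shifted. Every treatment gets parallel intact reporters to correct for expression changes.

5. I'll calculate F = (reporter-positive count × mean intensity)/(marker-positive count × mean intensity). Percent repair is 100 × F(cut)/F(intact), which I'll compare between drug and vehicle.

6. Blocking polymerase theta should remove most MMEJ signal. Blocking DNA-PKcs should nearly eliminate NHEJ and raise the other two severalfold. These checks validate the reporters but say nothing about my drug's background.

If plasmid MMEJ falls, I'll write that this supports chromosomal inhibition without proving it. Plasmids lack native chromatin and replication, and the exposure lasts one day instead of three.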